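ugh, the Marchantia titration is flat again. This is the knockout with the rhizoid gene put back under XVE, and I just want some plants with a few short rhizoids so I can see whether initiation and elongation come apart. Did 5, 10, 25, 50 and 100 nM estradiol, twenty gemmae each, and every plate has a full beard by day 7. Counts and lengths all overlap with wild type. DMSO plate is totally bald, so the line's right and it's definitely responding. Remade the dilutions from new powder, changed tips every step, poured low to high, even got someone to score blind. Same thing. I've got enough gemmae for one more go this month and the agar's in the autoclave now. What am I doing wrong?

Your technique sounds fine. The doses are very probably all too high: 5 nM already gives full rescue, so any partial response lies between that and zero.

Pour DMSO alone, then 5 nM and threefold steps down from it, giving roughly 1.7, 0.56, 0.19, 0.06, 0.02, 0.007 and 0.002 nM. With only one go, covering a wide range matters most. Start with 5 µM in DMSO, serially transfer 50 µl into 100 µl of DMSO, and add 25 µl of each per 25 ml of agar at about 50 °C. Twelve gemmae per dose will use fewer than last time. Take them from parents that haven't seen estradiol, and mix them before dealing them out.

Photograph on days 2, 3, 5 and 7, because slow rhizoids can catch up by the end of the week. Record first emergence, number and length for each plant. Few rhizoids of normal length would suggest that initiation needs more of the gene product, while plenty of stubs would suggest that elongation does. Follow some individual rhizoids so you don't mistake late starters for slow growers. If neighbouring doses jump from bald to bearded, that is the interval to subdivide next month.

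You can also get a second experiment from the bald DMSO plants once they're scored. Give them 5 nM for a few hours, rinse well and move them to plain agar. If rhizoids start and then stall, while those on plants left in estradiol keep growing, elongation probably needs continued expression. That could answer your question even if no steady dose gives a partial rescue.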